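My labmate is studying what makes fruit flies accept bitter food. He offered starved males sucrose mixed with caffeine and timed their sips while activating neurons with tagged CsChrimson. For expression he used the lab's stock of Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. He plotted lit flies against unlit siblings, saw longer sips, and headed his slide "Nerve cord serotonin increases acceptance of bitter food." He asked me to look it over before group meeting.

Image the brains of this exact genotype before keeping that heading. He should co-stain several flies for serotonin and the CsChrimson tag, then count labeled cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The stock is nominally specific to the ventral nerve cord (VNC), yet a few cells in both clusters can remain. The SEL cells occupy the position of known sugar-responsive neurons, and his mixture contains sugar. Comparing lit with unlit flies cannot separate these groups, because the light activates them together.

Unless the images exclude those cells, his claim has to include them. If they are confirmed, the slide should read, "Activating Trh/tsh neurons, including VNC cells and a few SEL and PLP cells, lengthened sips on caffeinated sucrose in starved males."

I suggested four further steps.

1. He should add the full Trh driver and a brain-restricted version made with tsh-Gal80, bearing in mind that the latter may overlap with his flip-out.

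2. He should test fed flies alongside flies starved for about 24 hours, and add illuminated genetic controls. Light should be titrated and delivered for about two seconds on food contact, since VNC serotonin also slows locomotion.

3. He should score sip durations and inter-sip intervals separately. Cohen's d, the mean difference over the pooled standard deviation, suits roughly normal data. Cliff's delta, P(test > control) − P(test < control), suits the rest.

4. He should compare the signs of the effects across genotypes and hunger states. Even an opposite sign in brain-restricted flies would not rescue his heading, as a small brain subset can act against the whole.

The SEL identity rests only on position, so he should not credit those cells alone either. A selective SEL driver would test them. His original heading becomes defensible only if the longer sips persist once brain expression is demonstrably gone.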